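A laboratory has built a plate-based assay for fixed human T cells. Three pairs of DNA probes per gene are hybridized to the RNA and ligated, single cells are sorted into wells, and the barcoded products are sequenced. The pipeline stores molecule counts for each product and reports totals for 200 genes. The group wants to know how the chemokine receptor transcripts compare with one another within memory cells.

Each count arises when a probe pair binds its target, is ligated, and is detected. Combine these chances into an efficiency p_i. A cell holding T transcripts then gives an expected count of T × p_i for pair i, and an expected gene total of T × Σp_i.

Totals are therefore comparable between genes only when their summed efficiencies match. Yet pairs sharing a target can differ by a factor exceeding one hundred. A receptor with one effective pair could read about a third as high as an equally abundant receptor with three.

Because a gene's pairs share T, their ratios reveal relative efficiency. Let m_i be the mean over all wells containing real cells, with zeros counted and conditions pooled. Then r_i = m_i / max(m) estimates p_i / max(p), provided the gene is well detected.

Keep the k pairs with r_i ≥ 0.2, divide their summed counts by k in each cell, and normalize. Before normalization, this estimates T times the mean retained efficiency, so it is still not absolute abundance.

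Neither the cutoff nor a gain in accuracy is established. Repeat at 0.1 and 0.3, and see whether the receptor order agrees with plain totals.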